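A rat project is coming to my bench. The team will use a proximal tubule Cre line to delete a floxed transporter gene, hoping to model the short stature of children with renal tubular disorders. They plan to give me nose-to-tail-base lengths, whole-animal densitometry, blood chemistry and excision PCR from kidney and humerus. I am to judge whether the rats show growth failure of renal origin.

A quick sign-off could mistake a rat with a deformed backbone for one whose kidneys have stunted it. A negative humerus would not protect me. In mice with floxed Fgfr1, γGT-Cre leaves long bone negative yet gives a spinal excision signal, albeit on slender evidence, and the knockouts frequently have unexplained tail and vertebral defects. That is known for one mouse line, so I have to find out for these rats.

I will request spine as a separate PCR sample, next to kidney and humerus, from several Cre-positive flox/+ rats and Cre-negative controls. Using flox/+ keeps an inherited deletion from passing as new excision. I also want tails examined and spines radiographed across all groups, Cre-only rats included, with defects tallied by genotype. Limb lengths will be shown separately, alongside mineral and hormone values.

Negative, normal spines would make me more comfortable with the renal interpretation. If either check is abnormal, I will mark length and whole-animal density as potentially confounded, defer approving the model, and suggest trying an independent, spine-negative proximal driver.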